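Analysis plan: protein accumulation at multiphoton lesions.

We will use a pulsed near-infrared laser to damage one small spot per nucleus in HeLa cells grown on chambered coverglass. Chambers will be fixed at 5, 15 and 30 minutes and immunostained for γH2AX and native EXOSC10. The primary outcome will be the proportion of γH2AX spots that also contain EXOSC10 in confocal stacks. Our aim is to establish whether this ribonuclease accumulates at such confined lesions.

Native EXOSC10 images are dominated by nucleoli, so direct scoring tends to classify real accumulation as absent. All chambers in the primary analysis will therefore receive 40 nM actinomycin D for one hour before irradiation to disperse the protein into the nucleoplasm. We will keep this dose, which favours inhibition of RNA polymerase I, because blocking polymerase II would weaken recruitment. As the benefit is uncertain with this instrument, drug-free irradiated chambers will be scored separately. Unirradiated, treated chambers will establish redistribution and baseline γH2AX. Timing conclusions will apply only to pretreated cells.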